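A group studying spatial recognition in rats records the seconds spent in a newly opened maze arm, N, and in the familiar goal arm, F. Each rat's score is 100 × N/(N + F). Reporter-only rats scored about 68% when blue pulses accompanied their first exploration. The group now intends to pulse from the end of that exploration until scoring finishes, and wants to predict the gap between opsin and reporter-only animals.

The flashes will now overlap the behaviour being scored, in controls too. To see why this matters, suppose a fraction q of goal-arm time remains guided by novelty, while the rest divides evenly between the arms. The control mean is then

C = 68q + 50(1 − q) = 50 + 18q.

If stimulation removes a fraction f of the remaining preference, the gap is

D = f(C − 50) = 18fq.

For 80% power at two-sided 5% significance, each group needs about 16 × SD²/D² rats. Halving q therefore quadruples the group size, and at q = 0 the gap vanishes however well the opsin works.

Reusing 68% silently assumes q = 1. Yet opsin-free mice that tolerate light during sampling can drop to chance with light during the delay and test. That evidence is sparse, distraction is only a suspected cause, and rats may differ.

Provisionally take C as 50–55%, then measure it in tethered reporter-only rats under no light, the old timing and the new timing. Calculate D from the new timing, and redesign unless C clearly exceeds 50.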